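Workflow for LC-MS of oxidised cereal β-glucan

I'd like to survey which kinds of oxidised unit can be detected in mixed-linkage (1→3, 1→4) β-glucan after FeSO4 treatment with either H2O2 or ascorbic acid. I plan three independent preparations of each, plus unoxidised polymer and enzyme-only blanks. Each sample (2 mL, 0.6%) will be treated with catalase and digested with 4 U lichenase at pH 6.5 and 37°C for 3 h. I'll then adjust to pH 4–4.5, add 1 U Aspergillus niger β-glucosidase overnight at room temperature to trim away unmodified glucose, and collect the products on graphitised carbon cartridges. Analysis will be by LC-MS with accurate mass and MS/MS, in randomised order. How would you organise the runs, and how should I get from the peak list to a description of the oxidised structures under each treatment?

Suppose the survey concludes that oxidation gives mainly keto sugars and uronic acids, with few altered reducing ends, and every blank is clean. The blanks reveal products that the workup creates, but cannot reveal oxidised products that it loses.

One candidate is β-glucosidase stalling at an oxidised residue. This is likely, but largely helpful, since it preserves that residue in an oligomer that graphitised carbon retains. It changes fragment length without hiding the modification.

The serious loss occurs where the enzyme does not stall. It works from the non-reducing end, so a fragment ending in gluconic acid, arabinose or erythronic acid presents ordinary glucose and can be trimmed to monomers, which mostly wash through the cartridge. One unit overnight represents nominally about 1,000 μmol of cleavage against roughly 74 μmol of residues. Even allowing for room temperature and slower final cleavages, substantial loss is likely. These ends are expected major products of chain scission, so the survey would be skewed.

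Each digest should therefore be split after lichenase, with only half receiving β-glucosidase. Cellobionic acid carried through the trimming and cartridge steps would measure the loss. Randomise both sets within preparation blocks, with blanks and pooled samples interspersed.

Retain features enriched over both controls, merge adducts and anomers, and assign shifts from the parent glucose oligomer: −2.016 for a carbonyl or lactone, +13.979 for uronic acid, +15.995 for aldonic acid or a hydrated carbonyl, and −30.011 for a pentose. Use MS/MS and retention to locate and distinguish them. For each treatment, describe reducing-end products from the lichenase-only half, and internal or non-reducing-end modifications from the trimmed half.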